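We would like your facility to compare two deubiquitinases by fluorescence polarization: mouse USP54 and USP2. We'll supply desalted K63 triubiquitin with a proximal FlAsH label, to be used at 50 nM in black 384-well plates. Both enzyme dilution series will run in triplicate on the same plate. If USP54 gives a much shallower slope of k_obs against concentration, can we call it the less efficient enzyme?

Variation between plates, the customary objection, doesn't arise when both series share one.

Your ranking does assume that the probe treats the two enzymes alike. A reporter can interfere with one protein more than another, so using it for both doesn't cancel its effect. A difference in tolerance then passes for a difference in catalysis.

FlAsH impairs human USP54. Its arsenic may bind the catalytic cysteine or zinc sites, but the mechanism is unsettled. We would suspect the same of the mouse enzyme, and can't assume an equal effect on USP2. A shallow slope might therefore put USP54 further behind than it belongs. Desalting is no guarantee, because the bound dye could be responsible.

Before you draw that conclusion, please send chains labeled with TAMRA–maleimide on a lone C-terminal cysteine of the proximal ubiquitin. Use 1.1 equivalents for an hour, quench with 5 mM DTT, and follow with dialysis and size exclusion. For each enzyme, compare them with unlabeled chains in identical Coomassie time courses. Including your FlAsH stock should show whether the mouse protein is sensitive. If the TAMRA and unlabeled chains agree, we'll then titrate USP54 across roughly 0.06–4 µM and take the slope from the linear range.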